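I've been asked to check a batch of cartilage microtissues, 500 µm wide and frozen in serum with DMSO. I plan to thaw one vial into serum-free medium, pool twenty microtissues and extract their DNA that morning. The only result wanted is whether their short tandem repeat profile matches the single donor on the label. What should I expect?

I'll be blending surfaces with cores, and a blend can mask something that happens to just one part. That matters when these tissues are fused. Direct thawing into serum-free medium can kill the outer cells, presumably through a sudden drop in protein osmotic pressure, and overall viability stays high although the joints will be short of matrix.

It may well happen in my tube. But to mislead me, the two regions would have to differ in what I'm measuring, and they have the same genotype, alive or freshly dead. I'll thaw and extract as planned, and expect a full match if the label is right.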